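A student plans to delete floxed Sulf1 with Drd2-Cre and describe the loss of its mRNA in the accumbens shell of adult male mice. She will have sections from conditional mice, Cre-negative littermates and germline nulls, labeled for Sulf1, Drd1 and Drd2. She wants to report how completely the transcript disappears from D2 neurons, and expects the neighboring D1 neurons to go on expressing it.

**Question 1. When is it unsafe to expect the neighboring population to be spared, and is this such a case?**

It is unsafe when this allele is deleted with the GENSAT Drd1-Cre line. In the adult male shell, that cross takes Sulf1 signal below threshold in most D2 neurons along with most D1 neurons, so a phenotype cannot simply be assigned to D1 cells. The student's driver, however, is Drd2-Cre. With that driver, in the same region and sex, the loss is selective, and D1 cells score positive as often as they do in controls. Her expectation is right.

**Question 2. How should she measure the knockout?**

She should follow the ordinary procedure. First, she processes all three genotypes together, using a Sulf1 probe against the deleted exons, and codes the slides. Second, she sets the positive threshold from Cre-negative and null tissue, since even nulls show some dots. Third, she identifies neurons by Drd1 or Drd2 mRNA and sets aside the few with both. Fourth, she counts Sulf1 dots without knowing the genotype. Finally, she calculates the positive fraction and dots per cell for each population in each mouse. The closer the conditional D2 values come to the null values, the more complete the loss.

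**Question 3. Does she need further experiments before describing the loss as selective?**

No. Measuring excision in sorted cells helps explain an unexpected loss in an untargeted population, and adult-restricted deletion is something to try if that population proves to have lost the DNA. Nothing in her design calls for either, and her routine counts will already include the D1 values. She should go ahead with the planned cross, read it as a D2-selective knockout in the adult male shell, and report the extent of the loss.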